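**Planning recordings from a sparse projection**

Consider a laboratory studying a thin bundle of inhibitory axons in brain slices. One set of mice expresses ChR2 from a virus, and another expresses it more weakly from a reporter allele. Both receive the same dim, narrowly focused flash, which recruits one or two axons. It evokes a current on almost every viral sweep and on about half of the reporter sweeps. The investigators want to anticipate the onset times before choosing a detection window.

Here it is reasonable to expect reporter responses to be both later and more variable. That expectation overestimates jitter when a strong, brief, wide-field flash drives many axons reliably. In that setting, the reporter's delay is nearly the same on each trial, so it shifts the mean alone.

This experiment uses dim light on one or two axons, and the frequent failures suggest stimulation close to threshold. When an axon barely reaches threshold, small voltage fluctuations change when it fires and whether it fires at all. There is also no large population of axons to smooth those fluctuations.

Use the ordinary procedure, with a detection window wide enough to include late, scattered events. Measure from flash onset to current onset on each successful sweep, calculate each cell's mean and standard deviation, and report failures separately. Take the size of any jitter increase from pilot recordings, since no fixed multiplier applies. Finally, raise the light power in a few cells. Fewer failures and tighter onsets would support marginal stimulation as the explanation.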